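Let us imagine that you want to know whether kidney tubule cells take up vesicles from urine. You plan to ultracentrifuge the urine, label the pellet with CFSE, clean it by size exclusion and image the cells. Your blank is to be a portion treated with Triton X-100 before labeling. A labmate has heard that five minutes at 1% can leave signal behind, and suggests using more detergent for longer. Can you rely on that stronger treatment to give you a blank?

You can try it, but you will have to find out whether it works. Start with what the short treatment does. Ultracentrifuged vesicles from 231-Br breast cancer cells, given 1% Triton for five minutes at 37 °C and then CFSE and size exclusion, still produce vesicle-like puncta on cortical cultures. Fluorescence shows no clear drop, even though dye-only and unconditioned-medium controls are low. Your urinary pellet could be similar. If it is, subtracting that sample might wipe out your signal, while omitting it leaves you assuming that the spots are vesicles.

Why am I hesitant about your labmate's suggestion? Perhaps vesicles survive the short exposure, in which case stronger lysis might finish the job. But the dye could instead be labeling protein aggregates, carried along in the pellet or formed during lysis, and extra detergent need not remove those. Variation between wells might also conceal a partial loss.

So here is what you do. First, split one preparation into mock and detergent halves. Label and purify them identically. Second, prepare buffer and dye-only controls, and take vesicle-free collection buffer through the whole process, as you would unconditioned medium. These address autofluorescence, dye carryover and particles from your reagents, but they cannot identify your puncta.

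Third, and this matters most, see whether the labeled particles have actually gone. Compare the two eluates by particle counting, fluorescence and electron microscopy. Then put equal eluate volumes on replicate wells and image them beside dye-only. Do not match particle numbers, since that would compensate for the very loss you are looking for.

Fourth, if signal remains, increase the detergent per particle, lengthen the exposure and repeat all of that checking. Check again whenever you change the purification, label or order of treatment.

Stubborn fluorescence does not mean that the cells take up no vesicles. For your urine experiment, accept the stronger treatment as a blank if it reaches the dye-only level. If it stays higher, write "cell-associated CFSE-labeled material" until you have identified the source.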